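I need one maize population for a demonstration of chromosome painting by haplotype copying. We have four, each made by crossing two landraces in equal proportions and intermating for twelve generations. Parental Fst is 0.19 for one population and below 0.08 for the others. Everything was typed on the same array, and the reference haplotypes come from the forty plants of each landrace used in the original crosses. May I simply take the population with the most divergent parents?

You may, as it is the most likely to paint accurately. I would hesitate if the parents were unknown and you were copying from present-day relatives that resembled both sides about equally, because a large Fst would then promise more than the references could resolve. Your references are the parent plants themselves, and the four populations share a breeding design, so divergence is a fair guide. Take the population at 0.19, run it against its two parental panels, and look over the ancestry probabilities as you normally would before making the figures.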